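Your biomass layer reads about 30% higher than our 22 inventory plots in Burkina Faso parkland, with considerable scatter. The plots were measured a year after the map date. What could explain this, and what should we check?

The likeliest cause is a calibration that transfers poorly to parkland, since radar maps often overestimate low biomass. One year is unlikely to explain 30% unless trees were felled.

- Plot map values against field values. A constant excess suggests soil roughness, moisture or crops, and calls for local recalibration.
- Match definitions, including carbon versus dry mass, minimum diameter and shrubs. Check that the allometry suits pollarded trees.
- Check plot size and position. Below about 1 ha, one large boundary tree creates considerable scatter, so average pixels over verified outlines.
- Inspect outliers for stumps or nearby buildings.

Bootstrap the ratio of map mean to plot mean, because 22 noisy plots may not establish a bias. If it holds and the plots are representative, rescale by that ratio for area totals.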